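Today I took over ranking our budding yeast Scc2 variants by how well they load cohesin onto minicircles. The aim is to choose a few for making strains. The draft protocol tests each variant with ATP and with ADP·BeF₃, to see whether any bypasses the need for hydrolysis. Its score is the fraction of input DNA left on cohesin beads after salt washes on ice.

That score could reward a variant that merely stalls. Loader and cohesin enclose DNA before hydrolysis, and neither icy washes nor cutting the circle tells this state from true loading.

I'll give all washed beads an hour at 32°C in 500 mM NaCl without nucleotide, wash again, and rank by retained DNA over input, against no-nucleotide background. Stalled complexes should let go while loaded ones hold. Since I'm borrowing fission yeast conditions, I'll first sample several times, looking for the analog signal to bottom out while the ATP signal lasts.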